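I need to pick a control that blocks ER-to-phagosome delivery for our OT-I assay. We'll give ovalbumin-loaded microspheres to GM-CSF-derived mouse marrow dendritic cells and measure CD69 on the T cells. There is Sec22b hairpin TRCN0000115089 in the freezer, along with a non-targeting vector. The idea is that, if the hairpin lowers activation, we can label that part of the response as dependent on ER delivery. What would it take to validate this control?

The natural first try is a Sec22b blot plus TAP and LAMP stains to show that other compartments are fine. That would reassure me falsely. In exactly these cells, the hairpin leaves those stains normal while nearly wiping out peripheral IRAP and syntaxin 6 staining, which marks storage endosomes.

This bears directly on OT-I activation. Dendritic cells lacking IRAP cross-present poorly, and their phagosomes mature earlier and digest antigen faster, despite receiving calnexin and TAP normally. So less CD69 could arise without any failure of ER delivery. How much IRAP loss contributes in knockdown cells, if at all, isn't established, and I can't divide the response between the routes.

Here is what I need to do.

I'll set aside knockdown and non-targeting cells from the cultures used for the T cell assay. From each, I'll stain one coverslip for Sec22b and IRAP and another for Sec22b and syntaxin 6.

I'll choose confocal settings that leave the brightest cells unsaturated and hold them fixed across both groups. Then I'll outline individual cells and record Sec22b and peripheral marker intensity for each.

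I'll plot IRAP against residual Sec22b, and do likewise for syntaxin 6. I expect the cells with the least Sec22b to have the weakest markers, and marked loss there flags the confound. If well-depleted cells keep both, this particular worry becomes unlikely.

An off-target effect could also track Sec22b from cell to cell, so rescue with shRNA-resistant Sec22b would be a sensible extra control. It would address specificity, but restored activation wouldn't tell me which route was responsible.

For the assay sheet, I'll label this condition "Sec22b knockdown" and put the two plots beside the CD69 data. We will call a response dependent on ER delivery only when we have separate evidence for that.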